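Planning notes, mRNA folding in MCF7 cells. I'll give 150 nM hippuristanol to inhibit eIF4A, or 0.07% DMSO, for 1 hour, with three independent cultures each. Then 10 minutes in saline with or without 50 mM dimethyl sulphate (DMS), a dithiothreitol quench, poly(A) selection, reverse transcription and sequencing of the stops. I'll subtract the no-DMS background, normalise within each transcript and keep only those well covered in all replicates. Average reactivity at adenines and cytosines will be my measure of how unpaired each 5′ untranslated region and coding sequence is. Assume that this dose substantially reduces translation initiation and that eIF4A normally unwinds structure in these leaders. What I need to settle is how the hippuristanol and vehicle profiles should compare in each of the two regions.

Hippuristanol should lower average reactivity in the 5′ untranslated regions, and probably in coding sequences too, meaning that both become more paired than in vehicle. Expect modest average shifts that vary between transcripts.

Leaders should refold because eIF4A is no longer unwinding them. Coding sequences should refold because elongating ribosomes normally melt their structure, and an hour of reduced initiation is ample time for ribosome loading to fall.

Could shielding by ribosomes or initiation factors be mistaken for folding? DMS is small and reports on the base-pairing edges, whereas much protein contact is with the backbone. Ribosomes also cover only a minority of a coding sequence at any moment, and cap-binding contacts involve few bases. Moreover, hippuristanol reduces ribosome loading, so any lost shielding would raise reactivity, opposite to the predicted change. Footprints are therefore unlikely to explain a drop.

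Normalising within transcripts makes these shifts relative, so I'll plot both regions alongside the 3′ untranslated region, which should change least physically and may rise slightly after scaling.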